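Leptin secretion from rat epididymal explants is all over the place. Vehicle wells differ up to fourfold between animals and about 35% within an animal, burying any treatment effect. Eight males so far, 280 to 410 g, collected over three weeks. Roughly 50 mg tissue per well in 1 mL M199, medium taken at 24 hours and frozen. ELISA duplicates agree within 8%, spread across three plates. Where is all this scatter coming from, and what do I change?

Most of it is probably real variation between rats. Leptin secretion tracks adipocyte size, and 280 to 410 g spans a considerable range of adiposity. The 35% within animals more likely comes from tissue sampling.

1. Compare within rats. Give each rat every treatment and analyze log leptin with rat as a block, which may rescue your existing data. In future, match ages, keep weights within about 10%, and collect at the same time and feeding state.
2. Make wells more alike. Take the same region of the pad, avoid large vessels, mince to 5 to 10 mg pieces, then pool, wash and distribute randomly. Use four wells per condition and normalize to actual blotted weight.
3. Control plate effects, which good duplicates don't exclude. Keep each rat's samples together and run a pooled control on every plate.
4. Standardize culture. Leptin output tends to decline without hormonal support, so use one medium batch with 0.5 to 1% BSA and a fixed collection time.

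Before using more rats, rerun vehicle samples from all eight on one plate and plot them against body weight and collection date. If the spread collapses, it was the ELISA. A weight trend implicates adiposity, while clustering by date suggests handling.

If noise persists, normalize each well to its own pretreatment collection, and include 100 nM dexamethasone as a positive control.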